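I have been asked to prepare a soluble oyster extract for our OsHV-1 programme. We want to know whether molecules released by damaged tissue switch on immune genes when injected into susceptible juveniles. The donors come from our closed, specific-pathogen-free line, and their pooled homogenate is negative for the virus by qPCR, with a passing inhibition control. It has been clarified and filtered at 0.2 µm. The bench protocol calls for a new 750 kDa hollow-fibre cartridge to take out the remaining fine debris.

A permeate contains whatever was in the feed and found a pore wide enough to pass through. Since ratings are nominal, that can include some particles that look too large on paper.

When would this matter? With heavily infected tissue, a 750 kDa cartridge can let through around a twentieth of the OsHV-1, and that remainder can kill injected oysters about as readily as the starting material. For such a feed I would begin at 500 kDa and establish whether the permeate was infectious before using it.

My donors, however, are from the pathogen-free line, and the homogenate itself tests negative. There is no viral load for the membrane to let through. Its only job is to remove debris, and tightening it might cost me some of the proteins we want to study.

I will use the 750 kDa cartridge as written. I will flush it, process the homogenate cold, collect the permeate and inject it alongside the usual sterile seawater control. Then I can compare gene expression as planned.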